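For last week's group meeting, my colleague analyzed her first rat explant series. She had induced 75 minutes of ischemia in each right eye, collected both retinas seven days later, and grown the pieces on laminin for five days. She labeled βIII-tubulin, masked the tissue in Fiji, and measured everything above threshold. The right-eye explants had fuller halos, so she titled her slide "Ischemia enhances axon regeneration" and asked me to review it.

The title goes beyond the measurement. After ischemia, more astrocytes and Müller cells move out of retinal tissue, and some stain for βIII-tubulin. Her threshold accepts them along with axons, so fuller halos could appear with no gain in axon growth.

The most useful change is to restain for GFAP, with a nuclear dye, and replace area with a count. On blinded images of each full perimeter, she should count thin, continuous, tubulin-positive fibers that are GFAP-negative where they cross a line 200 µm out. Overlaps need confocal inspection, because a blanket GFAP mask would erase axons lying on glia. She should average about five to eight attached, equally sized explants per retina and pair the eyes by rat. Glia deserve a separate panel showing double-positive cell counts and outside GFAP area divided by explant area.

The effect may survive, in which case she can claim greater axon regrowth in culture. Until then, the slide should say that tubulin-positive area increased and may reflect axons, glia, or both.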